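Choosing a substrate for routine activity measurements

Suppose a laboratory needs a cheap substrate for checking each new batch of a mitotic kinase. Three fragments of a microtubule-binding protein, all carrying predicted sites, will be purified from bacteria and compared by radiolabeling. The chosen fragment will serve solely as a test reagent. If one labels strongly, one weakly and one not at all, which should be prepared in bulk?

The usual choice is the brightest fragment, a habit that can lose candidates when the aim is to map sites. As one kinesin fragment pair shows with Aurora B, a negative fragment can contain a shorter piece that labels efficiently.

Here, however, the laboratory only needs a reagent. A fragment that fails to label is unsuitable whatever the cause, and discarding it makes no claim about the native protein. Shorter pieces are unnecessary. Confirm that the strong band is absent from kinase-dead, tag-only and no-substrate reactions, then prepare that fragment in bulk.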